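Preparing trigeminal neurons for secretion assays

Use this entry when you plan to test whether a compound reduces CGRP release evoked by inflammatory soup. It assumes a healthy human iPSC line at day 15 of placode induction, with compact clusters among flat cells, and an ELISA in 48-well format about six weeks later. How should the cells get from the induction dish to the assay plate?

The customary transfer is to pick the clusters, but neurons separated from the flat cells soon lose most of their CGRP, leaving little release to inhibit.

1. Lift the complete culture with Accutase. Retaining the flat cells preserves CGRP, although how they help is unresolved.
2. Seed everything on Matrigel at 200,000 cells/cm². This density is workable, and undisturbed cultures overgrow.
3. Feed until at least day 55 with medium containing N2, B27 without vitamin A, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin, the medium in which this is established.
4. Apply soup or vehicle for 24 hours, with and without compound, and run the ELISA. Use four hours of 80 mM KCl to confirm that the cells can release CGRP. Equalize forskolin, which also causes release.
5. Before adopting any purification, run whole and purified arms with matched dissociation, density, matrix and medium. Check CGRP and TUJ1 after one to two weeks and evoked release per neuron at day 55. Keep the wells mixed unless the purified arm passes both checks.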